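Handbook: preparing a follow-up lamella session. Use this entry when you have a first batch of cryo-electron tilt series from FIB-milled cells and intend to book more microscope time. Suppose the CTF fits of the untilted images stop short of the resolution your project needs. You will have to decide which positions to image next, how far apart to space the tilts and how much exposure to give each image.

Each image is formed by electrons crossing the lamella's full local depth, and thinner areas fit further. Raising exposure from about 1 to 9 e⁻/Å² improves the confidence score but leaves untilted fit resolution roughly unchanged. This holds for Dictyostelium at 300 kV with energy filtering; assume it initially for other setups.

1. Fit the motion-corrected image at effective zero tilt in Gctf or CTFFIND4. Allow for pretilt, because stage zero leaves the lamella inclined.
2. Log score and resolution separately, because one improves without the other.
3. Patch-track, reconstruct and measure local thickness in IMOD. Existing series suffice.
4. Plot resolution against thickness at similar dose and defocus, expecting a scattered trend. If it is absent, inspect fit settings, drift and contamination, and compare two doses at matched thickness before changing milling.
5. Given the trend, try a few thinner lamellae alongside normal ones. Start small, because further milling might not rescue poor areas.
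6. Avoid 5–10° steps, which worsen alignment and ribosome template matching at fixed total dose.
7. Choose already thin areas, and collect dose-symmetrically over ±60° from the pretilt, using 3° steps and about 3.2 e⁻/Å² per image.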